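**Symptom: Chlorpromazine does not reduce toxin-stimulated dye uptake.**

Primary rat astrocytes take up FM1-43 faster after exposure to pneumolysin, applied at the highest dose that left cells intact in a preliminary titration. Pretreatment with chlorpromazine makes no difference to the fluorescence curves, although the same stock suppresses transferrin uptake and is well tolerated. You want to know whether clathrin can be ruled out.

**Possible cause:** Together, the two agents may injure cells and mask inhibition. Controls with either agent alone would miss this. Evidence for the interaction is limited, so check your own cultures.

**Remedy:** Run vehicle, drug, toxin and both together at your current toxin dose and several lower ones. During uptake, divide propidium iodide-positive cells by total cells in each group. Judge inhibition only where toxin still stimulates uptake, fewer than about 5% of cells stain, and the drug adds no damage. If no dose qualifies, switch inhibitors.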